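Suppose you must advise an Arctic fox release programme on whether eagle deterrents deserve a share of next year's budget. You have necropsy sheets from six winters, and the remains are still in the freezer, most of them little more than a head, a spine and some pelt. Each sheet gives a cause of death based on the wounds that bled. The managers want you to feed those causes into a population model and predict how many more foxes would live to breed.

Before you model anything, thaw those heads and open the mouths. A fox may bite the eagle attacking it, and the feathers can remain after the fatal wounds are eaten, so your sheets may undervalue deterrents. Have any feathers identified. Eagle feathers inside the mouth, with nothing suggesting another killer, make a probable kill. Skin the upper neck and shoulders for talon punctures that bled, even if the skull is whole, and remember that feeding eagles can sever ribs. These signs have unknown error rates, so run your model with and without the probable kills.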